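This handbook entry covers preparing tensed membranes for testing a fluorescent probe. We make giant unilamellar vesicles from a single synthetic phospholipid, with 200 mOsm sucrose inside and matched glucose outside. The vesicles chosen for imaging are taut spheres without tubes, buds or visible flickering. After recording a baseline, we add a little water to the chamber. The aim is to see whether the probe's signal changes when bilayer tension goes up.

Living cells can sometimes buffer even halved osmolarity without detectably gaining tension, although reports conflict and cell users should check tether forces. These vesicles have neither spare membrane nor volume regulation, so dilute as usual.

1. Add V(C₀/C − 1) of water to bring volume V from osmolarity C₀ to C. Start with about a 2% drop, because bilayers tolerate little stretch.
2. Reimage the same vesicles after equilibration, since incoming water stretches them directly.
3. Treat intact vesicles as tensed. Exclude any that leak, because pores release tension.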